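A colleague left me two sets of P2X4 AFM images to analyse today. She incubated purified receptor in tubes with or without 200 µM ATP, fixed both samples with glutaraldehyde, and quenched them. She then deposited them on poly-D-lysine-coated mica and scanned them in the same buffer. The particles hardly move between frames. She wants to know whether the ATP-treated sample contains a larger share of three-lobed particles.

Most people would simply classify the particles and compare the two proportions, and that is what I will do.

I did pause over the polylysine. When a receptor has to change shape while stuck to it, the coating can delay or hide the response, perhaps by restraining subunits or binding ATP. For a live movie I would use weak adsorption and put up with wandering particles. These receptors, though, met ATP in solution and were fixed before they touched the mica. The surface could not have hindered a response that was already over, and its firm grip now helps me get clear pictures.

I will hide the sample labels, define what counts as three-lobed, and score every isolated, intact particle without imposing symmetry. For each sample I will divide the lobed count by the total, then report the difference, using independent preparations to estimate uncertainty if she has them. I will describe this as a comparison of fixed endpoints, since fixation can affect shape and these images contain no timing information.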